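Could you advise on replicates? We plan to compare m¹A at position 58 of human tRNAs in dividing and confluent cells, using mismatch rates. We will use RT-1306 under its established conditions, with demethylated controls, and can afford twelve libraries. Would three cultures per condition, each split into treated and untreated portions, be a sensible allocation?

Replicates help only if the enzyme reports your modification, and you have chosen yours on its record. That can mislead when the record was earned on another substrate. At m³C, for example, success with m¹A is no guide: ProtoScript II, an M-MuLV derivative one might expect to stall, reads through and can give slightly more mutations than RT-1306.

Your target, however, is m¹A itself. RT-1306 was evolved to cross that base and leave mismatches, and you are keeping its established conditions, so nothing is being extrapolated. You need not spend libraries comparing enzymes. Go ahead with RT-1306 and three independent cultures per condition, each with its paired control.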